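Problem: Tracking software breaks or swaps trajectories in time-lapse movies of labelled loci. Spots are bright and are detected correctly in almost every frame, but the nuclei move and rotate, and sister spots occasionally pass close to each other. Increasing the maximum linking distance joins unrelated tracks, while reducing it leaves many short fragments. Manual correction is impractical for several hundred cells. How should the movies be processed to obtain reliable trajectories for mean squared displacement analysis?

Track each nucleus first, remove its motion, and then link spots within that nucleus. At present, one linking distance has to cover both nuclear movement and locus diffusion, so no setting can work.

1. Segment and track the nuclei using a nuclear marker or the diffuse reporter background, with Cellpose or StarDist if thresholding fails. Assign every spot to a nucleus and forbid links between nuclei.

2. Estimate translation and rotation by rigid registration, for example with StackReg in 2D. Use chromatin texture, nucleoli or the outline, masking the spots so that you do not subtract their own motion. Transform the coordinates measured in the raw images, since resampling images can affect localisation.

3. Link the corrected coordinates by global assignment, using a LAP tracker such as TrackMate or u-track. Start with a radius of about three times the root mean square step in clean tracks, allow gaps of one or two frames, and disable splitting and merging.

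4. Flag frames where sisters come within about two typical steps of each other or cannot be resolved. Cut the tracks there, because identical spots cannot be reliably reassigned and shorter tracks do less harm than swaps.

5. Calculate MSD using actual time intervals, without interpolating gaps. Fit roughly the first quarter of the available lags, include a localisation error offset checked against fixed cells, and bootstrap by cell.

6. Check about 20 cells by eye, then batch process with fixed settings. The MSD should barely change when you vary the linking radius by 25%. Report the fraction discarded in each condition, since cutting encounters underrepresents closely paired sisters.

If the nuclei are too round and featureless to register rotation, analyse the change in distance between two spots. This is unaffected by translation, rotation (in 3D) and identity swaps, although it measures relative motion and needs a different model from single-locus MSD. If corrected steps still approach the spacing between spots, you need faster imaging.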